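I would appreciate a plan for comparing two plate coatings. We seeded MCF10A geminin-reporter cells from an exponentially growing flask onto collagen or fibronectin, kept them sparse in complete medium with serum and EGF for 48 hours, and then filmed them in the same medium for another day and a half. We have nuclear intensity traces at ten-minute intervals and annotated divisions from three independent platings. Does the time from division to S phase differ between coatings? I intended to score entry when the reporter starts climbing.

Your intended scoring is appropriate. Reporter onset can call entry early when MCF10A cells are in their first cycle after mitogen starvation, where limited evidence puts detectable EdU incorporation about an hour behind it. Your cells spent their 48 hours with serum and EGF and were cycling before that. In such cells, onset marks APC/C-Cdh1 inactivation at roughly the time replication begins, so you can use it without an offset.

1. Select daughters whose birth was recorded, and take anaphase as their starting time. Use the same early window of births on both coatings so that the cells have comparable follow-up.
2. Subtract background and inspect the tracks for swapped identities, merged nuclei and lost focus. Apply identical exclusion rules to both surfaces.
3. Fit F(t) = a + b·t + c·max(0, t − t0) around the beginning of each sustained climb. Here a and b describe the baseline, c is the added slope, and t0 is onset. Keep the fitting settings fixed, and look over a sample of fits from each coating.
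4. Calculate the interval for each daughter as t0 minus anaphase time.
5. Keep a record of cells that show no rise before their tracks end. Treat them as censored observations, since dropping them would make a slow condition look faster.
6. Plot cumulative entry against time since anaphase, allowing for that censoring, and obtain a median for each coating in each plating.
7. Compare collagen with fibronectin within each plating, and report the average difference with its uncertainty. The three platings are your independent replicates.

In the methods, explain that S-phase entry was estimated from geminin reporter onset in continuously cycling cells, and give the frame interval and fitting procedure. Your existing movies contain what you need for this comparison.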